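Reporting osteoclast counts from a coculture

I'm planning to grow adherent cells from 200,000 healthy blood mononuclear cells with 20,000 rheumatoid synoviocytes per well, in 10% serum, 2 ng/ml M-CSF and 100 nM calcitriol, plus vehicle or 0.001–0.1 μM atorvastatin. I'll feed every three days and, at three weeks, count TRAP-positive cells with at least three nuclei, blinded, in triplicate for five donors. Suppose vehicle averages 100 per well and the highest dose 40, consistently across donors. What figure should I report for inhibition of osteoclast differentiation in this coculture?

The count responds to cells that survive, express TRAP and fuse. Macrophage polykaryons can also meet those criteria after prolonged culture with calcitriol, so a well without osteoclasts would not necessarily score zero. However, rheumatoid synoviocytes with calcitriol supply RANKL, and M-CSF supports the precursors, so true osteoclast formation is expected here. For illustration, a drug-insensitive background of ten cells per well would shift inhibition from 60% to 67%. Overturning the interpretation would require lookalikes to account for much of the lost population, which is less likely under these conditions.

Toxicity could also lower the count without any specific effect on differentiation. That would require substantial loss of precursors or supporting synoviocytes, whereas statin killing of these cells generally needs micromolar concentrations, roughly ten or more times the highest dose here. Three weeks of exposure narrows that margin somewhat, but serum and regular feeding make extensive death unlikely. The remaining cell layer can be inspected in the same stained wells.

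Finally, greater fusion could yield fewer, larger cells. Explaining this fall would require about 2.5 times as many nuclei per cell, which would be conspicuous during counting and runs against the expected effect of reduced prenylation.

The figure to report is 60% inhibition at 0.1 μM atorvastatin relative to vehicle, from 100 × (1 − 40/100), defined as reduced formation of TRAP-positive cells with at least three nuclei. It should be calculated within each donor and summarised across the five. It describes the whole coculture, without identifying which cell type the drug acts on or measuring resorption.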